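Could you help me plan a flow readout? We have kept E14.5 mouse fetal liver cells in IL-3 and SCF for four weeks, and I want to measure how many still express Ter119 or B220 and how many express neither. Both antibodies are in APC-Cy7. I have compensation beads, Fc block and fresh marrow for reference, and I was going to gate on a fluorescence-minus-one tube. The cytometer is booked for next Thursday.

Expect plenty of mast cells by now. They pick up antibodies nonspecifically, which your planned control cannot show, so many would score as dimly positive. Add a tube containing your whole panel, with Ter119 and B220 swapped for controls of identical isotype, fluorochrome and concentration, and draw the boundary above its dim population. Before Thursday, find the lowest heparin dose that suppresses this staining without dimming fresh marrow positives, then add it with Fc block throughout. Evidence is limited to qualitative marrow work, so verify that the dim cells carry FcεRIα and fade with heparin.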